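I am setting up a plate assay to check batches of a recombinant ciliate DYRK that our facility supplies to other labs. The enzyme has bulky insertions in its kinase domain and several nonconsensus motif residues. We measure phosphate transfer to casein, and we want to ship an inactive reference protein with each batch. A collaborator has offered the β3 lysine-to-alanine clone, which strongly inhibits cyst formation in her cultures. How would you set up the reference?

Compare several mutants biochemically before labelling any vial inactive. Include her clone, a catalytic-aspartate mutant and activation-loop changes, including tyrosine to phenylalanine. Measure initial rates at identical enzyme concentrations, with wild-type and mock-purification wells, and convert them using 100 × (mutant − mock) / (wild type − mock). Ship a stable variant that reads close to zero.

Although the precedent is limited, losing that lysine can leave a divergent DYRK with around half its activity. Blocked cyst formation offers no assurance, because partly active proteins can dominate in cells where dead ones have no effect.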